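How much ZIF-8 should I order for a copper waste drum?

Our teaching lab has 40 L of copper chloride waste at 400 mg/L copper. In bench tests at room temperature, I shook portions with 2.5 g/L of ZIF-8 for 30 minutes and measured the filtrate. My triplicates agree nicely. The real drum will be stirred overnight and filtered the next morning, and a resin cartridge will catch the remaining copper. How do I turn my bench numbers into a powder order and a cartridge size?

Best answer: When a sorbent transforms in solution, early uptake is not a lower bound on final uptake. ZIF-8 can grab copper and then return some, probably because binding is weak and the framework collapses. Tight triplicates and surplus powder don't exclude this. Overnight uptake could be 20–25% below your figure, which could more than double the cartridge load if your bench removal was high. Results differ between labs, so test your own waste before ordering.

Repeat the test, filtering samples promptly at 5, 10, 20, 30, 45, 60, 75, 90 and 120 minutes, then 6 and 24 hours. Plot dissolved copper against time. A climb after the minimum that exceeds replicate scatter means release. Use the late concentration, where several successive points agree within error.

Multiply that concentration by 40 L to get the copper your cartridge must hold. Your present dose needs 100 g of powder, but any other dose needs its own curve. Compare diffraction patterns of fresh and spent powder, and weigh and digest the spent solid to confirm that copper and zinc balance.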